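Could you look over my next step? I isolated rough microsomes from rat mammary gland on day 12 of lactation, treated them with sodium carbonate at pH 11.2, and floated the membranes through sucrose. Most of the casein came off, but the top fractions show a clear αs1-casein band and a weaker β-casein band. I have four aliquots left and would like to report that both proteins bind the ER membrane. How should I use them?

Retest first, because carbonate leaves luminal protein that can float with membranes, even with saponin, DTT and 1 M KCl added. You need to open the vesicles and dissociate their casein micelles together. Incubate three aliquots for 30 minutes at 4°C in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, keeping the fourth unpermeabilised. Pellet, wash and float them. Expect β-casein to clear while some αs1-casein stays. This buffer's advantage rests on qualitative blots, so confirm that soluble protein disulfide isomerase leaves and calnexin floats.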